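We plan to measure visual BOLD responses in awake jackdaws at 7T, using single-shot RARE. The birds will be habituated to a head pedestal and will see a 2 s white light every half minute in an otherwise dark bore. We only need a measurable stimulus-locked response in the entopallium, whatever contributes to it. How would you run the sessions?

Unrewarded viewing is the standard choice, but it relies on open eyes, and habituated pigeons can appear to doze. In head-fixed pigeons, drinking barely affects head motion or RARE image quality at 7T. That is unproven in jackdaws, so treat it as a starting point.

Film their eyes first. If they doze, get approval for species-appropriate overnight water restriction and pilot a sip during every light. Check eye opening, head motion and temporal signal-to-noise. If all three are satisfactory, keep the sips and report a response to light plus water.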